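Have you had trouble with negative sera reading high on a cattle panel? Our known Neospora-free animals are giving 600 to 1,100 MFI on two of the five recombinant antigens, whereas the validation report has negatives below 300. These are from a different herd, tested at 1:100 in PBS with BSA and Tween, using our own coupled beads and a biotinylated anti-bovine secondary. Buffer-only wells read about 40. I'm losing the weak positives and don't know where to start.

High negatives are common with cattle sera. With only two antigens affected, my first suspect is antibody against E. coli contaminants or a fusion partner in those preparations, since exposure varies between herds. Next come binding to the beads or blocker, and too much serum. Your low blanks largely clear the detection reagents.

Run six troublesome negatives, some weak positives and, if available, the original validation negatives at 1:100, 1:200 and 1:400. Include blocked beads without antigen and beads carrying an unrelated protein with the same tag and host. Test with and without an hour's preabsorption in host lysate, starting around 0.5 to 1 mg/mL.

If lysate helps, add it routinely. If the tag control stays high, absorb with free fusion partner or change constructs. If antigen-free beads are high, try a casein diluent with 0.5% polyvinyl alcohol and 0.8% polyvinylpyrrolidone. If the validation negatives now read high too, suspect your coupling and remake those beads with less or cleaner antigen. Choose whichever condition best separates weak positives from negatives.

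Signal that persists only on those two antigens could be cross-reactivity with Sarcocystis or Toxoplasma. In that case, confirm the animals' status by Neospora immunoblot or IFAT, reset the cutoffs using negatives from several herds, and require reactivity to more than one antigen.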